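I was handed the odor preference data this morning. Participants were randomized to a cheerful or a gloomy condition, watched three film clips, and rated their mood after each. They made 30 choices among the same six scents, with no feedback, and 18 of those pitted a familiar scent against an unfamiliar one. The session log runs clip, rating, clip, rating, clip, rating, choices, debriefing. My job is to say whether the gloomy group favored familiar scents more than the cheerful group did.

I will pool all 18 familiar-versus-unfamiliar trials and compare the groups in one mixed-effects logistic regression, with choice of the familiar scent as the outcome, group as the predictor, and random effects for participant and scent pair.

The three clips did make me check the order. When clips alternate with blocks of choices among the same stimuli, each clip can move the ratings while the effect on choices dwindles from block to block. Pooling then waters down the initial effect, and I would want the first block as my primary test.

But this log puts every clip before the first choice. These people had one induction in three parts, followed by one short block. There are no later blocks to dilute anything, and keeping only the earliest few trials would just cost me precision.

So the ordinary analysis stands. I will use the last rating to confirm that the groups began the task in different moods, leave out the 12 unrelated choices, and report both choice proportions with the odds ratio and its confidence interval.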